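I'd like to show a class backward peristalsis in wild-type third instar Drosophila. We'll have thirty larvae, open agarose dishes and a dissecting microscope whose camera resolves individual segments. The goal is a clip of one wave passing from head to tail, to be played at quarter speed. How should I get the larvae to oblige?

You needn't worry about fluorescent markers, since your camera already shows the segments.

You are trying to capture something an animal does seldom and briefly. That becomes a problem when the analysis requires successive cycles, because the episode ends before a rhythm can be estimated. People measuring backward period and phase therefore leave a floss filament tied around the thorax, which gives bouts of 3–10 waves.

Your clip is complete after one wave, so nothing has to be sustained. Start recording and touch the larva's head with a fine brush or blunt probe. If it only flinches or turns, try again or take another animal, and keep the first clear backward wave.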